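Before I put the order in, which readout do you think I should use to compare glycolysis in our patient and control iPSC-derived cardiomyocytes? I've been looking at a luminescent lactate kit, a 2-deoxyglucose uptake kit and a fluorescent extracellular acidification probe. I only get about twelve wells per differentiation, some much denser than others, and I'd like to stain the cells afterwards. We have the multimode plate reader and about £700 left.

I'd buy the luminescent lactate kit. It needs only a few microlitres of medium, leaves the cells free for staining, and should fit your budget.

Give age-matched wells fresh, serum-free medium containing glucose, washing thoroughly if you used lactate selection. Take 5 µL at zero, two and four hours, including a cell-free blank, and freeze the samples to run together. Test 1:10 to 1:100 dilutions first.

Normalise production rates to nuclear counts, and stain for troponin T, since fibroblasts make lactate too. Density itself affects metabolism, so compare similar wells across at least three differentiations.

The uptake kit usually requires lysis. The acidification probe is better for rapid drug responses, but noisy in sparse wells. For glycolytic reserve, just repeat the lactate sampling with 1 µM oligomycin in spare wells.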